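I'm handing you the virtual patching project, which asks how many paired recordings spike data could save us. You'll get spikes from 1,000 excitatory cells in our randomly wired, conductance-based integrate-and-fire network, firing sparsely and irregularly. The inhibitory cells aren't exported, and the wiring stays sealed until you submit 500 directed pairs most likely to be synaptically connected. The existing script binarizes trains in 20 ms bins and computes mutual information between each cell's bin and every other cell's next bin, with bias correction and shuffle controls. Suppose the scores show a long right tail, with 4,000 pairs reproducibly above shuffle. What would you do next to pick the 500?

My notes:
There are 999,000 directed pairs, and I need the best eighth of the 4,000 that passed. Sparse firing makes information estimates noisy, but bias correction and reproducibility argue against sampling error explaining the tail. More shuffles would only confirm that these pairs are dependent, without telling me why.

A spike leaving cell A can excite B directly, or recruit a hidden inhibitory cell that suppresses B. Mutual information discards the sign, so both routes raise the score. The binning makes this worse. A direct effect lasting a few milliseconds usually lands in the same 20 ms bin and goes uncounted, while slower inhibition through an intermediate can spill into the next. Sparse firing limits how large a deficit can be, but strong inhibitory conductances could still put unconnected pairs high on the list. Taking the top 500 risks selecting them.

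Shared input is another route, including common release from inhibition I cannot observe. It should mostly produce broad correlations centered near zero lag, distinguishable from a delayed, one-sided peak. Conditioning on the exported cells would not reliably remove it. Chains through a third excitatory cell bother me less, since two unreliable transmissions in series should leave a much weaker, later trace than one.

Both the sign and the timing are still in the original spike times, so I'll go back to those and compute cross-correlograms at about one millisecond resolution. With sparse trains this is cheap enough for every pair, and restricting it to the 4,000 would exclude connections the binning hid. I'll score the excess of B spikes roughly one to six milliseconds after A, relative to a jittered baseline that preserves slow shared fluctuations, and scale it by its counting noise. After dropping troughs and peaks centered on zero, I'll submit the 500 highest positive scores. I'm quite confident this beats the existing ranking, though the actual hit rate will depend on synaptic strength and recording length and stays unknown until the wiring is unsealed.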